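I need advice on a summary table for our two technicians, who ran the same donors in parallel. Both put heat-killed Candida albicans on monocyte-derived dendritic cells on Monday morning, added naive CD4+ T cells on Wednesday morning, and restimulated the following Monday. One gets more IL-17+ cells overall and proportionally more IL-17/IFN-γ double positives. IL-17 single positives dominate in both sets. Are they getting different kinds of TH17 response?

A quick comparison of the double-positive quadrants would mistake a larger response for a different phenotype. That quadrant grows whenever the whole IL-17+ population grows.

A real shift toward IFN-γ can occur when dendritic cells meet T cells within hours of sensing fungus, ahead of TGF-β activation. Both technicians waited from Monday to Wednesday, about 48 h, so that explanation does not apply and a standard paired comparison will do.

Apply the same gating strategy to both sets of files. For each donor and technician, enter the percentage of live CD4+ cells that make IL-17. In the next column, enter double positives divided by all IL-17+ cells. Then calculate the difference between technicians within each donor, and summarize each measure with its mean difference and confidence interval.

If the second measure agrees, as your description suggests, report that both obtained mainly IFN-γ-negative TH17 cells after 48 h of priming, with different yields. To bring the yields closer, compare their cell counting, viability and restimulation technique.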